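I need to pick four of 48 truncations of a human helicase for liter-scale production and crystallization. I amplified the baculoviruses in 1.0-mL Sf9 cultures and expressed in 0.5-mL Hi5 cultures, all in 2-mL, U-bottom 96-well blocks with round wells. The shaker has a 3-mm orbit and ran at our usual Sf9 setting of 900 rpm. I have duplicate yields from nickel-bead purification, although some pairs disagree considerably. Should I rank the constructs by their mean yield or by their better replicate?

Hold off on either ranking, and repeat the amplification and expression at 1,200 rpm. At 900 rpm your plates receive a little over half that acceleration. This may suit healthy Sf9, but Hi5 can settle, as can Sf9 that have enlarged during infection. A good truncation could thus have received weak virus, been expressed in a struggling culture, or both. Averaging cannot separate those effects from construct quality.

1. Verify the 3-mm orbit diameter, then return to your transfection supernatants and amplify fresh stocks at 1,200 rpm. Repeating only the Hi5 step would carry any uneven stocks forward. Use the same speed for plate growth, new transfections and expression.

2. Keep your current volumes. Incubate under breathable film at 27 °C and roughly 70% relative humidity, for at most about four days per stage, so that evaporation stays modest.

3. Test suspension in Hi5 wells and in Sf9 wells where the cells have visibly swollen. Stop the platform, look straight away for a pellet, and count the upper liquid both before and after mixing. A gain after mixing reveals settled cells. Do this even at 1,200 rpm, since that recommendation derives from one laboratory's work.

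4. If adjustment seems necessary, compare 1,000, 1,200 and 1,400 rpm. Take a setting that prevents pellets without harming viability or wetting the film.

5. Run a few constructs in flasks as well, and check that plate titers and yields are comparable. If your vector has a fluorescent reporter, use it to spot poor infections. Once settling is ruled out, a second amplification can even out weak stocks.

6. Now rank by mean soluble yield, and take forward four constructs with high, consistent values.

There is no known correction factor for slow shaking, so do not use the old yields to eliminate any truncation.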